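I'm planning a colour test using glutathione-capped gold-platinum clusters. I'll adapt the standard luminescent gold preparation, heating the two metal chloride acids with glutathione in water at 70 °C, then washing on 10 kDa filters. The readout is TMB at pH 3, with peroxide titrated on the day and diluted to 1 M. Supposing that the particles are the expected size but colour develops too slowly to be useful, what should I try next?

Most people would blame decayed peroxide, but your same-day titration rules that out.

I would look instead at where the synthesis came from. A method worked out for brightness carries along choices that were never made with reaction speed in mind. Particles can emerge with the right dimensions and still be poor catalysts, since a size measurement says little about their surface chemistry.

One choice you are inheriting is growth in acid, because nothing in your flask neutralizes the precursors. For glutathione clusters of gold alone, raising the synthesis pH from its natural value of about 2 to 10 makes TMB oxidation around 30 times faster, with little change in mass or ligand content. The reason hasn't been established. If your alloy behaves similarly, you might abandon a good composition because of how it was grown. Platinum could change the response, though, so this needs testing.

Your next experiment should be a synthesis pH screen at a fixed metal ratio. Keep one small reaction unadjusted, and use NaOH to bring others to roughly pH 6, 8, 10 and 11 before they go on the heat. Gold alone takes about seven equivalents of base to reach pH 10, but measure yours, as the acid load will differ. Heat for 24 hours, wash all the batches into the same buffer, and compare blank-corrected initial slopes at 652 nm at equal metal concentration. Choose by rate, and leave the readout at pH 3 even if the winning batch was grown in base.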